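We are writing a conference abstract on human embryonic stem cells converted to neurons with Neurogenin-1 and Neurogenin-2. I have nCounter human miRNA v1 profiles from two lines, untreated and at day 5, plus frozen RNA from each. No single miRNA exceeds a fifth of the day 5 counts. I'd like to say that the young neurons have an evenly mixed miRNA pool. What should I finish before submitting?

Measure miR-124 by qPCR first. It is expected in these neurons, and v1 can miss it even when it dominates, making a lopsided pool look even.

Assay the same RNA for two anchors, meaning miRNAs that both platforms quantify well. If miR-124 proves abundant but uncounted, multiply each anchor's normalized count by 2^(anchor Cq − miR-124 Cq). Average within each sample, enter the result as qPCR-derived, and recalculate every percentage. These estimates are approximate, so keep your claim only if it survives with each anchor separately.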